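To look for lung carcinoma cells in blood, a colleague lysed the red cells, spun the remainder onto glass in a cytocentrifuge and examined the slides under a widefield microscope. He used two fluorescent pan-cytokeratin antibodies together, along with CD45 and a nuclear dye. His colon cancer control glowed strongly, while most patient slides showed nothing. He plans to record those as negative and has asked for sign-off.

Those negatives are premature. With scant cytokeratin, pooled direct conjugates can leave around nine tenths of tumour cells too dim to see, whatever their isoform coverage. He should stain spare slides with unlabelled mouse IgG1 cytokeratin antibodies, wash, and add Alexa Fluor 488 anti-mouse IgG1, so that several secondaries brighten each primary. CD45 needs a different subclass, such as IgG2a clone 5B1, to prevent green leukocytes. Since the benefit on cytospins is uncertain, he should verify it with weakly expressing spiked cells and unspiked blood. Cytokeratin-free cells will remain undetected.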